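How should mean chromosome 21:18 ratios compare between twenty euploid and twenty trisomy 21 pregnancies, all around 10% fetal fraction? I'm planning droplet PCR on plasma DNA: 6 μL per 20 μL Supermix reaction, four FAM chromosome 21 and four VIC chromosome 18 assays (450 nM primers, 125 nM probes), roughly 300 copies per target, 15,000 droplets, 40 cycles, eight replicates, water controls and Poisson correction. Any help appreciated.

I'll start with the dosage. At 10% fetal fraction, a trisomic pregnancy contributes 0.9 × 2 + 0.1 × 3 = 2.1 copies of chromosome 21 for every two of chromosome 18, so I'm looking for a 5% increase.

Could eight assays in one reaction blur that? Taking 300 copies per target as per well, I have about 1,200 copies per colour, or at most roughly 0.08 per droplet. Most positive droplets therefore contain a single target, with little competition between amplifications. Four probes per channel raise the background, and the assays may plateau at different brightnesses, but endpoint counting only needs positives to clear the negative cluster. These concentrations are reasonable for that. Any steady undercount would also affect both groups: losing 2% of chromosome 21 calls would give 0.98 and 1.029, still 5% apart. To erase the difference, the error would have to vary with the group by several percent, and I see no reason for that with the same reagents and similar inputs.

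Next I wonder whether there are enough molecules. Eight wells contain about 9,600 copies per chromosome, of which roughly 6,000 to 7,000 might end up in the droplets read. That gives a counting error of roughly 1.7% on each pregnancy's ratio. Averaging twenty pregnancies reduces it to about 0.4%, and the error on the difference between groups is about 0.6%. The expected shift is around nine times that, leaving room for additional variation in fetal fraction and handling.

I therefore expect mean ratios of about 1.00 for the euploid pregnancies and 1.05 for trisomy 21, with clearly distinguishable group means. If the euploid mean sits slightly off one, I'd normalise both groups to it. Some individual ratios will probably overlap, so this input supports the group comparison better than it would a diagnosis for each pregnancy.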